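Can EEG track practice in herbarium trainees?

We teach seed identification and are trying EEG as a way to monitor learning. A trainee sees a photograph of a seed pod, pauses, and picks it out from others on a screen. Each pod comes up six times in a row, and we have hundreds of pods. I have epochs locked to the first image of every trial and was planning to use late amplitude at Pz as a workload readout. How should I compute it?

Find out which wave you have before choosing Pz. Your plan presumes a late positive component, which drops as simple shapes repeat. Pictures of objects can instead give a negative slow wave further forward. Pz may miss it, and because practice makes it less negative, improving trainees could appear to be working harder.

Reference to the mastoid average and subtract a 200 ms pre-cue baseline. Combine all six presentations, then draw separate Fz, Cz and Pz waveforms and a scalp map for 475–700 ms. Keep the conventional interpretation if you see a centroparietal positivity.

If you see a lasting frontocentral negativity, average the signed voltage at Cz across that window for each trainee and presentation. Subtract presentation one from the mean of the rest. Values above zero mean the wave got smaller. Give the earlier N2 (200–250 ms) and N400 (350–450 ms) their own columns, as they are associated with novelty and semantic familiarity.

Support for this is slim and may not extend to seed pods, so compare it with trainees' speed and accuracy before calling it workload.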